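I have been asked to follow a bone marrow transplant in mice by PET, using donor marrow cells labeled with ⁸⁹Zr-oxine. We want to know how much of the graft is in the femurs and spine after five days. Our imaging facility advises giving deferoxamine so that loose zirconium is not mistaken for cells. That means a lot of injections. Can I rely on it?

Yes, it lowers bone signal with labeled marrow cells too. Without it, I would count escaped zirconium deposited in bone as graft. It achieves little in the first four hours, but leaves only about a sixth of free ⁸⁹Zr's knee uptake by day 3, which suits my endpoint.

I will pilot our preparation with and without it, checking viability and label retention. Then my main group gets 50 mg/kg intramuscularly half an hour before transplant and three times daily through imaging, beside an unchelated group. I will report homing from the chelated mice, confirmed by counting donor cells in marrow.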